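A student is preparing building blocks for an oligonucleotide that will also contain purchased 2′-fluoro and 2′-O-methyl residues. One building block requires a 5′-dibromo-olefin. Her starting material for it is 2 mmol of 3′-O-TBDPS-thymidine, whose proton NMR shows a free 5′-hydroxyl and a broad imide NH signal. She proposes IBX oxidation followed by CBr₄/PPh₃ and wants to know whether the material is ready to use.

Question 1. When does a free imide NH call for an extra step before this sequence?

It does when the nucleoside being oxidized is 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine. These can end up largely as unreactive polar material, so they are benzoylated at N3 while the 5′-hydroxyl is still masked. The unproven explanation is that the 2′-substituent puckers the sugar so that uracil can reach the aldehyde.

Question 2. Does her compound need that step?

It does not. She is oxidizing thymidine, which has no 2′-substituent and undergoes both reactions with its base unprotected. The purchased residues never enter this flask. Adding a benzoyl would only cost time and material.

Question 3. How should she proceed?

She should follow her proposal, heating the alcohol with 5 mmol of IBX in acetonitrile for two hours in a shielded 85 °C bath. After chilling, filtering and coevaporating with dry acetonitrile, she adds the crude aldehyde dropwise to 4 mmol of CBr₄ and 8 mmol of PPh₃, premixed in dichloromethane for 30 minutes at 0 °C. Two hours at room temperature, workup and chromatography complete the preparation.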